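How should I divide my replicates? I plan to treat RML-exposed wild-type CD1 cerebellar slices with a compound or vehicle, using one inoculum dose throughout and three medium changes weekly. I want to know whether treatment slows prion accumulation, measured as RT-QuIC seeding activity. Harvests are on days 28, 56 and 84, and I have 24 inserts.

Most people would worry about leftover inoculum, but both arms receive the same dose, so they start level.

The schedule does resemble one that stops before a slow response appears, as when sulfonamide-resistant E. coli are declared absent at two days although their colonies need about a week. Indeed, these slices show neuronal loss only from about day 140, so a neuroprotection comparison belongs on days 140–168.

For that lag to mislead you, however, your conclusion must depend on the late event. You are measuring accumulation, which runs at roughly tenfold every 11–12 days and plateaus near day 77. Later neuron death cannot change that curve. Keep your harvests, assign four inserts per arm to each, and compare log seeding activity over time.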